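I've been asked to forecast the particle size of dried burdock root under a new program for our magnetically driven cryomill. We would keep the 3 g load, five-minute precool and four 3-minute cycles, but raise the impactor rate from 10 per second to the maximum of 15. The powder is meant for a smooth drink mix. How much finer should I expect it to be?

I could scale by the number of blows, but that extends a trend to the very end of its range. Benefits often crest earlier, as the costs of forcing a process catch up. Gourd seeds soaked in gene-silencing bacteria give fewer silenced seedlings in a dense suspension than in a thinner one, possibly from stress.

My extra blows could be those surplus bacteria. Promising a smoother drink might then get even the direction wrong.

The size of the penalty has to come from milling experience, which is limited: dried root can be about twice as coarse at 15 as at 10, perhaps because the strokes are cut short. Adding cycles doesn't win that back. My provisional forecast is therefore coarser powder. Before changing the program, I'll run 3 g loads at 8, 10, 12 and 15, compare mean and 90th-percentile diameters, and leave any change in duration until I have the best rate.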